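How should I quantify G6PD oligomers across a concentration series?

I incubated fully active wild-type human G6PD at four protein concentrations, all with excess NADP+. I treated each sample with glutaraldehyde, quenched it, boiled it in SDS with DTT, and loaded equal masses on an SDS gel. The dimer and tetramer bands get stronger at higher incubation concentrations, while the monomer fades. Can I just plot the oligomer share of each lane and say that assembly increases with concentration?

Yes, that is the right analysis here.

The time to distrust a strong dimer band is when G6PD variants enter an SDS gel unboiled and without cross-linking. Functional enzyme then dissociates to some 70% monomer, whereas severe variants that bind structural NADP+ poorly can linger as a slow, dysfunctional dimer. In that experiment you would quantify each dimer band's lane fraction separately and hold excess slow dimer against the variant. Reports on that behavior are mixed, so anyone relying on it should confirm it with activity measurements.

Your samples were cross-linked and then boiled. The bands reflect subunits joined covalently before electrophoresis, so resistance to falling apart in the gel plays no role. You also have the same active protein in every lane.

Subtract background and plot (dimer + tetramer) / total lane signal against incubation concentration, using independent repeats. Keep the cross-linking time constant, include a sample without glutaraldehyde, and watch for smears that indicate nonspecific linking. Call the result the cross-linked fraction, because capture is usually incomplete.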